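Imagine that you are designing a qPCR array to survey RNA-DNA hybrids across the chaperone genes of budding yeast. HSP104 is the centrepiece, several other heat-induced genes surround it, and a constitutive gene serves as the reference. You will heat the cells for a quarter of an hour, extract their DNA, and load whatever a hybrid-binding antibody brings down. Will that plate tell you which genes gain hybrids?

At your centrepiece, it will show no gain, even with a good reference signal. Yet replace that assay, DRIP, with crosslinked immunoprecipitation of tagged RNase H1, and HSP104 rises with heat. We call this R-ChIP, and the better bet is that it is seeing real hybrids.

What it measures, though, is where a protein sits. So you need three strains: FLAG-tagged yeast RNase H1, empty vector, and a tagged enzyme deficient in hybrid binding. Remember the third, because empty vector cannot show you nonspecific crosslinking of the enzyme.

Hold the tet-off constructs silent with 5 µg/mL doxycycline, then withdraw it for 16 hours. Grow at 25 °C to an OD600 of 0.5 to 0.6. Leave a portion unshifted, and give the rest one volume of 49 °C medium and 15 minutes at 37 °C.

Fix 20 OD units at culture temperature for ten minutes, using 1% formaldehyde in 100 mM potassium phosphate, pH 7.5. Stop with 0.27 M glycine. Lyse, sonicate, and clear for five minutes at 2,500 × g. Set aside 2% as input. The rest goes onto 25 µL of anti-FLAG agarose overnight at 4 °C.

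Next morning, wash and elute for ten minutes at 65 °C in 100 µL of 50 mM Tris pH 8, 10 mM EDTA and 1% SDS. Give it 16 µg proteinase K in 250 mM NaCl for an hour at 42 °C and half an hour at 65 °C. Purify, load your array and calculate percent input.

Now decide. If HSP104 climbs further than in both controls, report support for hybrids. If the mutant climbs equally, report occupancy alone. For the other chaperone genes, run DRIP too, heated and unheated, with your reference and an RNase H digest. Where it shows a digestion-sensitive rise, keep it. Where it stays flat and controlled R-ChIP rises, switch.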